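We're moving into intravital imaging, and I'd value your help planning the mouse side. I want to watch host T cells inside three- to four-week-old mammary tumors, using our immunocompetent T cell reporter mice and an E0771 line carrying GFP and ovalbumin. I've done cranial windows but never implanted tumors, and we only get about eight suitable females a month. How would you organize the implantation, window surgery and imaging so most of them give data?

Implant first and window only established tumors. Your main risk is rejection, since GFP and ovalbumin are both immunogenic. One 200 µg intraperitoneal dose of depleting anti-CD8 (clone 2.43) at implantation can get tumors past this. CD8 cells can recover and infiltrate by about three weeks, though this needs checking in E0771.

- Pilot take in about ten reporter-negative littermates, comparing anti-CD8 with isotype. Try 200,000 cells, then 1 million if needed, in 50 µL of 50% Matrigel in the fourth fat pad. Confirm that late tumors retain both antigens, contain CD8 cells and stay small enough to image, since depletion can speed growth.
- Implant reporters in two batches of four, checking growth three times weekly. If you deplete, confirm CD8 loss and recovery in blood before imaging, staining with a noncompeting clone.
- Fit windows over 4 to 6 mm tumors, two to three days before imaging, because tumors soon outgrow them. Practice on pilot mice.
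- If one session suffices, use a terminal skin flap, which avoids window failures.

Recovered cells may differ in repertoire and residency, so skip depletion if take is already good or you're studying initial priming. If take stays poor, try a GFP-tolerant cross or an OVA-low clone. Avoid ongoing immunosuppression, which changes the T cells you want to watch.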